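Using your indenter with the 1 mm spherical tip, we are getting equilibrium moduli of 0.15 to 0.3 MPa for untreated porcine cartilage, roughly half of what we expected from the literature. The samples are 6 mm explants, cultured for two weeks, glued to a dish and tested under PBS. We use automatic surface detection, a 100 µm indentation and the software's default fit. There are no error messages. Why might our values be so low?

The likeliest explanation is that the explants have softened in culture. Over two weeks, cartilage can swell and lose proteoglycan through its cut faces, enough to halve the equilibrium modulus. The quickest check is to test three or four fresh explants from the same site with identical settings.

If the fresh tissue is stiffer, compare GAG per wet weight to confirm the loss. Serum-free medium with ITS, 50 µg/mL ascorbate and 100 nM dexamethasone generally preserves stiffness better than serum, although dexamethasone can interfere with inflammation studies. Otherwise, shorten the culture.

If fresh tissue also reads low, look at the fit settings. A 1 mm diameter tip needs a radius of 0.5 mm, and entering 1 mm lowers a Hertz modulus by about 30%. A Poisson's ratio of 0.5, rather than the 0.1 to 0.2 appropriate at equilibrium, lowers it by nearly a quarter. Together, these would roughly halve your values, and you can correct both by refitting saved data. Confirm also that the output is Young's modulus rather than shear modulus.

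Next, inspect the start of the raw curves. A flat stretch after the detected contact suggests early triggering on the meniscus or loose tissue, and an error of 35 µm can halve the result. Submerge the tip fully before zeroing, then raise the contact threshold slightly or set contact manually. Check that each explant lies flat on a thin film of glue, since a curled sample bends and reads soft.

For the next run, measure thickness and indent centrally in three steps of about 5% of it, holding each until the force plateaus, and fit with a thickness correction. A reference elastomer will show whether calibration needs attention.

If these checks pass, your values may well be right. Shallow indentation emphasises the soft superficial zone, and young porcine cartilage can fall in this range, so compare only with equilibrium indentation data for a similar age and site.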